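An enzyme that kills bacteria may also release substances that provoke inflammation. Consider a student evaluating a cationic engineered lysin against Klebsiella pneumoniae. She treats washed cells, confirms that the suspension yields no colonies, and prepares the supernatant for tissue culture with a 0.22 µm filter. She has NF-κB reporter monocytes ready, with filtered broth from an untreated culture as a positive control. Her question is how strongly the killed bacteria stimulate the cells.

The suspension was already free of colonies before it reached the filter. Filtration therefore adds little protection, and it can reduce a clear response to baseline. Cationic lysins are thought to gather lipopolysaccharide, peptidoglycan and DNA into aggregates, which even low-binding membranes would retain by size. An active broth control offers no reassurance, because it contains no lysin.

The student should assay whole lysate and unfiltered supernatant, keeping the filtrate as a paired comparison. Each must yield no colonies when 100 µL is plated overnight at 37°C with residual lysin neutralized. She then exposes monocytes to resuspended dilutions for 20 hours with suitable antibiotics, including vehicle, enzyme-only and viability controls.

If U and F are the unfiltered and filtered signals divided by the vehicle signal, the share lost is (U − F)/(U − 1). This requires linear readings and U clearly above 1. The same calculation tests centrifugation, and wherever activity is lost, conclusions rest on the less processed material. The mechanism is unproven and the evidence narrow, so every new enzyme needs this comparison.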